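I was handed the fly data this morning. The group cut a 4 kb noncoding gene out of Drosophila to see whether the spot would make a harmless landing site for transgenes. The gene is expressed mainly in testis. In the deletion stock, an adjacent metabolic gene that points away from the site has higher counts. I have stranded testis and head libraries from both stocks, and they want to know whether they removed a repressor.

Normally I would test the gene's counts and call an increase derepression, but those counts include any RNA crossing its exons on that strand, wherever it began. If the cut removed a terminator and spared a promoter, I could be counting a transcript that exists only in this stock. The gene's orientation is no comfort, since an unannotated antisense RNA could be heading straight for it.

So my first job is to draw uniquely mapped testis coverage through both flanking genes, split by strand and stock, and magnified enough to show weak signal. I'll look for control transcripts that start outside the cut and stop inside it, then see whether their mutant versions fade before reaching the metabolic gene.

If one continues, I'll compare its reads per kilobase per million mapped reads with the gene's gain and check the connection by strand-specific RT-PCR. Heads should lack the extension if its promoter is silent there.

A confirmed extension would mean reporting an effect of this allele, with the repressor question open. Putting a terminator back would test causation.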